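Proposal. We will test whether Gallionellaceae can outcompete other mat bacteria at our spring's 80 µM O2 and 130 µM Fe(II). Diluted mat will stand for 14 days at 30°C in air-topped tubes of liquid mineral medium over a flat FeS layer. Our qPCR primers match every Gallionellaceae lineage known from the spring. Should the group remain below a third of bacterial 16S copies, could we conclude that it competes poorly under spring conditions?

Review. Many readers will worry about missed lineages, but your primer coverage answers that.

My concern is that the competitors can change position within a steep gradient. When organisms settle, the contest is decided by the chemistry where they come to rest. Yours will probably descend with their oxides to the FeS, where oxygen is close to zero. That would bias their share downward, and you would call them weak competitors at a concentration they were not living in.

Please rebuild the tubes so that precipitates can gather on an FeS-free shelf. On a plain 0.5% agarose base, set 0.5–0.8 mL of FeS agarose at a 45° slant, covering only one side. Add 4 mL of medium with the spring's major ions, and retain the air headspace. Follow shelf O2 by microelectrode and Fe(II) colorimetrically in uninoculated tubes for two weeks, and interpret the shelf community only if both approximate the spring.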